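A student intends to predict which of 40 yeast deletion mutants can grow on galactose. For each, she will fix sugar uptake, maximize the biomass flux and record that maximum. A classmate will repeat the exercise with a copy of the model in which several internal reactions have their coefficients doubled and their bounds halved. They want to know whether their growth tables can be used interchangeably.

A flux's numerical value depends on how its reaction is written: multiply the coefficients by θ, and the same chemical conversion takes a flux divided by θ.

**Question 1. When can this alter a knockout prediction?**

It can do so when the objective sums over fluxes. Rescaling then changes a reaction's weight, and a competing route may become cheaper. With linear minimization of metabolic adjustment in yeast, even the verdict on lethality can change.

**Question 2. Can it alter the maxima that these students record?**

It cannot, because they maximize a single flux, biomass production. Take any feasible solution in the first model and halve the fluxes of the doubled reactions. The result satisfies the second model's balances and bounds and has exactly the same growth. The conversion also works in reverse, so the two maxima are equal.

**Question 3. How should they proceed?**

Their objective needs no scaling correction. They should run ordinary flux balance analysis for all 40 deletions and use either growth table.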